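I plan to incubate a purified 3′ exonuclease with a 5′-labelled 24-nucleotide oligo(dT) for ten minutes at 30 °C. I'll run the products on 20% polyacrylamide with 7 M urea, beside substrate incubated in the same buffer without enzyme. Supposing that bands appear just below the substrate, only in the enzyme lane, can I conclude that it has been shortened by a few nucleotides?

Yes is the likely answer once two things are considered, and the familiar one, nuclease in the buffer, is covered by your enzyme-free lane.

The other is that you are reading small length differences from band order. That can fail when molecules keep some structure in the gel, because shape may then count for more than length. Threonine tRNA from starved Trypanosoma brucei, for instance, runs higher on 8% polyacrylamide with 7 M urea after losing its three-nucleotide CCA tail. Persistent folding is the suspected reason, and those bands have to be identified by their 3′ ends.

Such an effect needs a strand that can pair with itself. Yours contains only thymines, so neither it nor its products can form stable hairpins, and they run in order of length. Read the gel in the ordinary way. Take the untreated band as 24 nucleotides, and count each successive rung below it as one nucleotide removed.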